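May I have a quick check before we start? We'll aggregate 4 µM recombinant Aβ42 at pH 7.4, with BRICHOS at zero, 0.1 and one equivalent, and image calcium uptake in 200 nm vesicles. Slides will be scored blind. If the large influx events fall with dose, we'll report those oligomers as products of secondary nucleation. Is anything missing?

Your whole assignment hangs on sensitivity to one agent. An agent's side actions grow with dose too, and get counted as its main action whenever they affect the same signal. In neurons, a chloride channel blocker can actually raise internal chloride, probably because it also depolarises the cell, so its effect is no clean measure of the channel.

In your assay, the side action is neutralisation of oligomers that have already formed. Expect roughly three quarters of the strong signal to go at the low dose, and all of it at the high one. You would report a secondary origin for a mainly primary population.

Complete loss is more than blocking fibril surfaces should achieve, especially as the weak, truly secondary events remain detectable. Score the two classes separately and add three experiments: a time course beginning early in the lag, a reaction with 2% seeds, and an unrelated secondary-nucleation inhibitor. Expect the large events to appear ahead of fibrils, become rare with seeds and stay dominant under the other inhibitor.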